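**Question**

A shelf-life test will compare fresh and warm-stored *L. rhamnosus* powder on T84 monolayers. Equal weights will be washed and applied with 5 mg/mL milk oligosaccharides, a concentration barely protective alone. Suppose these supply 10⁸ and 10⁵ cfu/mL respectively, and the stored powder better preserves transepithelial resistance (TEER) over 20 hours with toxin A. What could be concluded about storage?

**Model answer**

Direct protection by the sugars is an unlikely explanation, because both arms receive the same barely active concentration.

The comparison, however, changes the starting number of an organism that multiplies during the test. Such an agent need not give more benefit at higher doses. A small, well-fed population can recover its numbers, while a large one may gain nothing from being fed.

This may partly explain why joint protection in this system is greatest near 10⁵ cfu/mL and absent above 10⁷. Storage could simply have killed enough bacteria to turn an overdose into a suitable dose. Concluding that it improves the product would mistake a thousandfold loss of viability for a gain in quality.

Both powders should be compared at matched viable counts, beginning near 10⁵ cfu/mL and spanning 10³ to 10⁸ in tenfold steps, with and without oligosaccharides, under toxin. If dose is the explanation, diluted fresh powder should protect too. Unchallenged TEER cannot replace this series, since overdosed monolayers look sound until stressed. Nor can pH identify the right dose, and wells near pH 5 must be retained because they may be the protected ones.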